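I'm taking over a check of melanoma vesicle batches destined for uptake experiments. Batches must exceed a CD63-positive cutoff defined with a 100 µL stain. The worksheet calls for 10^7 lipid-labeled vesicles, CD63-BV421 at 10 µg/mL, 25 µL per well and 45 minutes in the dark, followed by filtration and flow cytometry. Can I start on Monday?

The standard was set at one scale and will be applied at another. Keeping the reagent concentration constant doesn't make two labeling reactions equivalent, however large the excess looks on paper, and any loss of detection gets charged to the sample.

Here the smaller well should report only about a quarter of the CD63 percentage, so I would discard good batches. Why this happens is unresolved. Adding CD81 or CD9 as a control wouldn't warn me, because neither shifts with volume.

The worksheet has to change first. Volume and vesicle input need validating for CD63 itself, and doubling its antibody is no dependable substitute. I'll restore 100 µL, with 1,000 ng of antibody per 10^7 vesicles. To economize later, I'll try 2.5 × 10^6 vesicles in 25 µL at the same concentration, and switch only if its percentages match the full-size stain on the same batches.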